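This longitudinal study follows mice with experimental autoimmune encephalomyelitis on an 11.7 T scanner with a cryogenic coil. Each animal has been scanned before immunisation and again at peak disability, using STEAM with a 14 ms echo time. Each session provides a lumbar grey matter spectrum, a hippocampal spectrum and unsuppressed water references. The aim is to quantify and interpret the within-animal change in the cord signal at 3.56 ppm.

The primary model will contain both glycine and myo-inositol, simulated for this sequence and field, with a fitting range extending to 4.2 ppm. Glycine appears to be the larger contributor in lumbar grey matter, so a basis lacking it could turn a glycine rise into an apparent myo-inositol rise. Broad cord lines keep the signals overlapped even at this field, which rules out integration.

Estimates will be accepted with Cramér-Rao bounds up to 15%, and pass counts will be reported for each visit. Should myo-inositol mostly fail, its change will be recorded as undetermined. Any claimed myo-inositol increase must also appear in its other resonances. Ratios will be compared only if creatine is stable against water.

Because the assignment rests on narrow evidence, we will repeat each fit without glycine and inspect residuals at 3.45–3.65 ppm. Clear deterioration is expected only in cord. Phantoms will test whether the model distinguishes the compounds.

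Raised glycine will be interpreted as altered amino acid metabolism accompanying neuroinflammation. Conclusions about gliosis will require terminal astrocyte and microglial staining.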